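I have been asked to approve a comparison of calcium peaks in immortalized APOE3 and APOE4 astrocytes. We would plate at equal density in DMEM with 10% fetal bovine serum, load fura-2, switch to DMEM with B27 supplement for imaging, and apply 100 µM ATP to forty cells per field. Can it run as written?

I pause at the last-minute switch of medium. Cells can adjust to a new liquid within minutes, and then I am measuring the adjustment. I remember that one engineered human line blisters simply on resuspension in fresh medium, probably owing to a stray mutation, and becomes hard to record from.

B27 sounds nourishing, but the switch still removes serum. In these particular lines, that raises APOE3 peaks to APOE4 levels, probably for want of serum lipoproteins, and B27 doesn't prevent it. I would report no effect where there is a roughly 2.5-fold one.

I will rewrite the plan with phenol-red-free DMEM and 10% serum for washing, 20-30 minutes of recovery, perfusion and ATP delivery. Withdrawal gets its own coverslips, switched five minutes before recording.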